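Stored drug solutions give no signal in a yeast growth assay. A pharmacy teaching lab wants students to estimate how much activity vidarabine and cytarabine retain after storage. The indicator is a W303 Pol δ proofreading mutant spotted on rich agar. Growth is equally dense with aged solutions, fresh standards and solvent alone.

The usual remedy is to add a nucleoside transporter and one broad-specificity kinase, but deoxycytidine kinase (DCK) is a poor activator of vidarabine. Such an indicator could make a sound solution appear spoiled.

**Likely cause:** Failure of fresh standards points to the assay. Yeast adds the first phosphate to both compounds inefficiently, whereas its own uptake is adequate on suitable medium.

**Fix:** Give the indicator human adenosine kinase (ADK) alongside human DCK. Replace rich agar with defined agar that omits thiamine, adenine, uracil and leucine, correcting the strain's auxotrophies to match. Titrate fresh standards around 10–20 μM, widening the range until inhibition is graded. Follow threefold cell dilutions for five days, and compare aged solutions with standards on the same batch of medium. Include kinase-free cells to reveal unrelated toxicity.

**If the signal stays weak:** Check both kinases by blot, and then consider hENT1.

**Limits:** The pair sensitises W303, but its precision as a potency assay is unestablished. Check that you can distinguish known dilutions of fresh drug before grading stored samples.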